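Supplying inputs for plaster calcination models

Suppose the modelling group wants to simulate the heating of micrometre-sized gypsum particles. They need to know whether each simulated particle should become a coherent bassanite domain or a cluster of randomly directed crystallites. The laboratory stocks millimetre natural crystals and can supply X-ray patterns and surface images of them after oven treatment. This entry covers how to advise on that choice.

Base the advice on low-dose electron diffraction of gypsum ground before heating. In one pure natural gypsum, such grains diffract locally as single crystals, although millimetre pieces give unoriented bassanite in bulk. Large-crystal data could therefore put the wrong rule into the model.

1. Grind the relevant gypsum to micrometre size, then heat for 1 hour at 130 °C, so that conversion happens in small grains.
2. Sieve below 35 µm, sonicate for 20 seconds in absolute ethanol and load carbon-coated grids to obtain separate particles.
3. Sample areas about 400 nm wide in several grains to limit averaging. Keep to about 3,400 electrons/Å² at 200 kV to protect the bassanite.
4. Omit patterns with calcium oxide rings or, along [010], missing weak odd-l h0l spots, since both signal damage.
5. Supply parent-to-product axes only after indexing one grain before and after conversion, because product patterns alone cannot fix them.
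6. If single-crystal patterns appear, recommend locally coherent domains for small particles, and exclude humid or sealed calcination, where this behaviour is not established.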